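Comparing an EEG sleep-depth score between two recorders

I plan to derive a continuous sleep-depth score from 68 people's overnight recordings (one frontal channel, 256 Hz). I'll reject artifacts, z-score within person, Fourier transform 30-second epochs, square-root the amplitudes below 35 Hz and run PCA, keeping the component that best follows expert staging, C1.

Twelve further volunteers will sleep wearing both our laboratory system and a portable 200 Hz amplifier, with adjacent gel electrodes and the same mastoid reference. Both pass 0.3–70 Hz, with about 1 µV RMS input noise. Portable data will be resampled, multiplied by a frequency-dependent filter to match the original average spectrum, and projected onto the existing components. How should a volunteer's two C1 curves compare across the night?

Adjacent frontal electrodes sharing a mastoid reference see almost the same voltage, because the skull and scalp blur cortical activity over centimetres. Both sampling rates comfortably cover your analysis band, and 30-second epochs give identical frequency bins. Any disagreement therefore has to come from the amplifiers or the processing.

One candidate is the noise floor. A multiplicative filter can correct gain, but it cannot remove additive noise, which could flatten the fast-frequency changes that help track depth. However, 1 µV RMS spread over 70 Hz is roughly 0.015 µV²/Hz. That is orders of magnitude below slow-wave power and generally below beta power, even in deep sleep. To matter, it would have to dominate bins that carry much of C1's weight, and differ between the recorders. Here it is small and about equal in both.

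The spectral matching also deserves a thought, since matching twelve new people to the original 68 could absorb real group differences along with hardware differences. But the filter is fixed across the night, so it cannot create or erase sleep cycles. With matching passbands and the same within-person z-scoring, it should stay near unity, causing at most a modest offset or change of scale. Your paired recordings let you check it directly against the spectral ratio between devices.

I would expect each volunteer's two C1 curves to nearly overlie one another, with the same descents into deep sleep, the same returns towards REM and wake, and the same decline in depth towards morning. As a rough estimate, within-night correlations should exceed 0.9, with isolated disagreements around movement or poor electrode contact. Align the epochs, z-score both recordings over the same artifact-free periods, and report slope and offset alongside correlation. The plan is sound as it stands.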